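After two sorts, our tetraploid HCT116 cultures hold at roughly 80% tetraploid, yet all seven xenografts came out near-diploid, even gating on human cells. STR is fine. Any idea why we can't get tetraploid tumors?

Most likely the near-diploid 20% is outgrowing the tetraploids in the mouse. Engraftment kills many of the injected cells, and tetraploid HCT116 cells, with intact p53, are prone to arrest after faulty divisions. Just six extra doublings would take the diploids from 20% to over 90%, and a stable ratio in culture doesn't guarantee one in vivo.

Sorting probably leaves you with that mixture because diploid G2/M cells and G1 doublets have the same DNA content as tetraploid G1 cells. They can also inflate your 80%, so count 30 to 50 metaphase spreads from the starting culture.

The less likely explanation is that tetraploids engraft and then shed chromosomes. That usually gives variable aneuploid DNA contents rather than seven near-diploid tumors. STR can't separate these explanations, since both populations share a profile.

For the next attempt, I'd switch to clones:

- Single-cell sort the culture and screen for a 4C G1 peak, an 8C G2 peak and no 2C peak. Confirm about 90 chromosomes, freeze early, and recheck just before injection.

- Inject three tetraploid clones separately, with diploid sister clones as controls. About 2 to 5 million cells in 50% Matrigel and five mice per clone is reasonable. Allow several extra weeks, as tetraploid tumors may lag.

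- To test competition directly, add an 80:20 mixture of differently labeled tetraploid and diploid cells. Near-diploid tumors carrying the diploid label mean takeover, whereas near-diploid cells carrying the tetraploid label mean chromosome loss.

Meanwhile, centromere FISH for two or three chromosomes on your existing tumors is the quickest way to see whether tetraploid pockets survived. Also check your scatter and singlet gates, since gates drawn around diploid cells can discard the larger tetraploids.

If pure clones won't grow or stay tetraploid, derive them from TP53-null HCT116 with matched diploid controls. They should tolerate genome doubling better, although p53 loss then becomes part of your model.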